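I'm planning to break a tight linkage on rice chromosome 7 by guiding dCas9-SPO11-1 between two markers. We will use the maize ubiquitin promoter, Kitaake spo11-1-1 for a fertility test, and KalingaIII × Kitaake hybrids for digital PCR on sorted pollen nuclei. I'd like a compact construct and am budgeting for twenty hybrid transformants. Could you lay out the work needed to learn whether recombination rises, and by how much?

Two choices matter most: keep the introns in SPO11-1, and measure false recombinants in every pollen run. Experience differs from lab to lab, so this plan checks both rescue and background in your hands.

1. Clone genomic SPO11-1 despite its length. In Kitaake with your promoter, the cDNA fusion does not rescue the mutant, while the genomic fusion does. The reason remains unsettled.

2. Score fertility in homozygous nulls, with dCas9-only plants as controls. Expect around nine-tenths seed set in rescued lines. Look for full-length fusion protein in anthers too, since fertility alone cannot tell an active fusion from SPO11-1 released from it.

3. Raise your budget to a few hundred hybrid transformants. Screen for fusion protein, each guide and binding at the target. Only about one in a hundred may pass, so twenty could easily leave you with none. Favor strong expressers.

4. In each experiment, type the test hybrid, the wild-type hybrid and a mixture of pollen from the two parents. The mixture has no real recombinants, but over short intervals its false calls can match the true crossover frequency. That background changes between runs, so an old value won't serve.

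5. Load about seven wells per sample with 1,000–2,000 nuclei each. Roughly a fifth will be genotyped, or 1,400–2,800 per sample. Pool repeated experiments, aiming for about 10,000 genotyped nuclei each from the mixture and wild type, with the test line alongside throughout.

6. Calculate fold change from the recombinant frequencies as (test − mixture)/(wild type − mixture). Without subtraction, a tripling can look like a doubling. If the mixture approaches the wild type, collect more nuclei before relying on the answer.

Strong expression of fusion and guides can give about a two- to threefold rise on chromosome 7, while weaker expressers show none. Restored fertility doesn't guarantee stimulation, so choose your breeding lines by their corrected pollen ratios.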